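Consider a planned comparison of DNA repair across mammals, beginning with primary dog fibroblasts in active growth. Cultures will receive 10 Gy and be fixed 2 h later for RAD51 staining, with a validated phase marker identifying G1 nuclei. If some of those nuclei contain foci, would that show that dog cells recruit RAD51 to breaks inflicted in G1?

The G1 population at fixation consists of R cells that were already there at exposure and D daughters born since. If their probabilities of showing foci are p and q, the measured positive fraction is

F = (Rp + Dq)/(R + D).

The question concerns p, yet F can be positive when p is zero. A phase marker treats both groups alike, and a brief EdU label misses parents past replication. Such inherited foci occur in normal human fibroblasts at this dose and time. In dog cells they are a risk that needs testing.

Setting D to zero makes F equal p, so prevent division in a parallel culture. Start with 50 ng/mL nocodazole from 1 h before irradiation until fixation, with vehicle and sham controls. Because that concentration may not suit dog cells, confirm that it removes anaphases and telophases while sparing S/G2 foci. Failing that, try another inhibitor or live tracking.

With a working block, an unchanged F means that daughters contribute negligibly. If F drops to the sham level, conclude that the foci were inherited. If it drops partway, assign at most the remaining excess to G1.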